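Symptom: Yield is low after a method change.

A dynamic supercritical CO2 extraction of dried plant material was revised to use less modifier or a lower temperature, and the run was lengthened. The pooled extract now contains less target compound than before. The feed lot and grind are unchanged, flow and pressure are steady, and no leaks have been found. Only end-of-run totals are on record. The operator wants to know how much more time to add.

Such totals arise in two ways. The revised fluid may be extracting slowly and still making progress, in which case it can sometimes nearly catch up. Or it may have levelled off at a lower yield, in which case more time recovers little. A pooled extract cannot distinguish these, and calculating extra time from the old maximum silently assumes the first. Published evidence is mixed, and one plant can show both patterns, so check the revised condition directly.

1. **Collect timed fractions.** Run both methods to at least twice the original duration, and past the revised endpoint. Replicate them. The revised method's late fractions are the deciding measurement.
2. **Calibrate the detector.** A nonlinear response, as in light scattering, can exaggerate yield ratios and make a continuing tail look flat.
3. **Plot absolute yields.** Show cumulative product per gram against F = flow × time / plant mass. Scaling each curve to its endpoint hides plateau differences. A large vessel at low F may simply need more solvent.
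4. **Fit each curve separately.** Use Y = A × (1 − exp(−kF)), where A is the plateau and k is the rate constant. Share A only when the curves converge.
5. **Estimate what time can recover.** Multiply the revised-to-original yield ratio at equal time by the revised method's own gain from running longer. Doubling adds roughly a tenth once that curve has flattened. While it is rising, measure the gain, which can be far greater.
6. **Test the residue.** Re-extract it under the original conditions. Renewed release shows that the material was not exhausted.

Extend the run if the revised curve is heading toward an acceptable yield. Otherwise, vary modifier, temperature and pressure together, for example in a Box-Behnken design with replicated center points, because their effects interact. Adopt settings with a high plateau and save solvent by stopping when the curve flattens.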